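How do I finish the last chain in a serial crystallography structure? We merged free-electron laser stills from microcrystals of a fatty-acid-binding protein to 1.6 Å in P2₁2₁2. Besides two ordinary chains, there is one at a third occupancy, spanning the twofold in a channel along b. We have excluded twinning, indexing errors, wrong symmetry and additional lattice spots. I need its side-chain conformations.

Whatever the X-ray source, that chain's density is superimposed on its mate's at every contour. Separate them in a temporary threefold supercell. Reindex as (h, 3k, l), repeat the ordinary chains at b and 2b, and insert the weak chain once, fully occupied and clear of its mates. Above all, give the unmeasured reflections free-R flags too, retaining the old assignments, so that REFMAC5 fills in their map terms. Rebuild while keeping the translated chains identical. The maps are strongly model-biased, so check geometry throughout. For deposition, return to the real cell at occupancy 0.33, refine, and inspect R-free and the difference map.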